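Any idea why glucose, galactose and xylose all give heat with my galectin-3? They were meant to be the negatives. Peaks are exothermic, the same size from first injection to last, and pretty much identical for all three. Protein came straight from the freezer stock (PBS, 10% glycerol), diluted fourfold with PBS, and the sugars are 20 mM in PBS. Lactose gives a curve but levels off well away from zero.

It's almost certainly glycerol mismatch. Your cell contains 2.5% glycerol (about 0.3 M) and the syringe has none, so every injection gives the same mixing heat whichever sugar you use. That also explains the lactose offset.

- To confirm it, inject plain PBS into PBS with 2.5% glycerol, which should reproduce the peaks without costing protein.
- To fix it, dialyse or desalt the protein into PBS and dissolve the sugars in that same buffer. Subtract a sugar-into-buffer blank for the remaining heat.
- If protein is scarce, add 2.5% glycerol to the sugars instead, though the match will be less exact.

Your lactose run may be salvageable by fitting a constant offset. Keep glucose and xylose as negatives, but galactose binds galectin-3 weakly and may show a little real heat once the background is gone.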